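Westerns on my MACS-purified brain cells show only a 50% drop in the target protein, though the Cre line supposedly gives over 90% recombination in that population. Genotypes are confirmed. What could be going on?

My first suspect is contaminating cells, since a small fraction that expresses the target strongly can supply half the signal.

1. Check purity by flow or lineage marker qPCR. If it's poor, deplete myelin and the contaminating population, add a second column, or use FACS.
2. Your allele may recombine less efficiently than the reporter behind that 90% figure. Run genomic qPCR for the floxed exon on FACS-purified cells. If deletion is incomplete, optimise any tamoxifen dosing or use flox/null mice.
3. The protein may be long-lived. If DNA and mRNA are depleted, harvest a few weeks later.
4. The blot may be nonlinear or include a cross-reacting band. Run a control dilution series and try a second antibody.

Start with purity and genomic qPCR on the same prep.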